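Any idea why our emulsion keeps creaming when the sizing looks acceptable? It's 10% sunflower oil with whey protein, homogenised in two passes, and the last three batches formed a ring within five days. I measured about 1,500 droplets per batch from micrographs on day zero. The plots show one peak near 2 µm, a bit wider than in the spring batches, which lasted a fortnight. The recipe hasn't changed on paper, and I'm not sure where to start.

My best bet is a small population of large droplets, and the wider peak may be the hint. Counting hides them: if just 1% are 10 µm and the rest 2 µm, that 1% holds over half the oil and rises 25 times faster. Replot your existing data weighted by diameter cubed, and compare D[4,3] and the volume above 5 µm with spring.

These are the causes I'd consider, in order:

1. Homogenisation has slipped. A coarse tail on day zero suggests a worn valve, low pressure or a poor premix. Inspect the valve and seat, verify the pressure and try a third pass. About 200 to 250 bar, with 30 to 50 on the second stage, is a usual starting point.

2. The droplets are flocculating. Clusters rise quickly but get sized as individuals. Whey flocculates near pH 5 or with extra calcium, so check the pH, keep it near 7 (or below 3.5 for an acid product), and try deionised water.

3. The protein has changed. A new lot or a bag stored warm over summer may dissolve poorly and allow coalescence. Try fresh powder at about 1% protein, hydrated for at least two hours.

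4. The water phase is thinner or storage is warmer. Check the temperature and, if you use a thickener, its lot and hydration.

The quickest way to separate these is to gently dilute some of the ring in water and some in 1% SDS, then look under the microscope. Clusters that disperse in SDS mean flocculation. Large single droplets mean poor homogenisation if they were there on day zero, and coalescence if they appeared later. Scan at low power or borrow a laser diffraction instrument, since 1,500 droplets can miss the rare big ones.

If everything matches spring, the recipe is probably just marginal, as even 2 µm droplets rise over a centimetre a day in water. Aim below 1 µm, or try 0.2 to 0.3% xanthan. Much lower doses can speed up creaming.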